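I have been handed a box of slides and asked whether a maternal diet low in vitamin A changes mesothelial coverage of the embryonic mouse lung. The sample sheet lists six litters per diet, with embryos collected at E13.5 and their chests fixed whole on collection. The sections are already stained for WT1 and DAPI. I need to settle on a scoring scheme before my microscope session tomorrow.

A hasty verdict of "not assessable" would throw away good data here. I would distrust WT1 in lungs grown for about a week at an air-liquid interface, where even controls may lack a faithful outline. These lungs were fixed inside the chest at collection, so that concern does not apply. I will confirm surface staining in the normal-diet group, code the slides, and divide the length lined by WT1-positive cells by the intact lung perimeter. Then I will compare diets as usual, treating each litter as one replicate.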